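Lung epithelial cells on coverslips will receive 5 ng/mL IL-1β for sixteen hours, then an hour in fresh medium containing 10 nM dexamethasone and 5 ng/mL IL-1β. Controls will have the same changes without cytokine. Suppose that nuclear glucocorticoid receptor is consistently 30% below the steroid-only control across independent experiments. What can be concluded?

Model answer: A medium change separates pretreatment from testing, which can matter because a slowly induced effect may fade quickly once its inducer is removed. With IL-1β, a steroid-only challenge leaves no detectable nuclear deficit, so the result would understate what the cytokine can do.

That requires a period without cytokine, however, and this fresh medium contains the full dose. The cells have both the prior exposure and the exposure during challenge that inhibition needs, although neither suffices alone and the mechanism is unknown.

The result can be read at face value. Continuous IL-1β reduces dexamethasone-driven nuclear receptor by about 30%, as expected for this schedule, and should be reported as about 70% of steroid alone.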